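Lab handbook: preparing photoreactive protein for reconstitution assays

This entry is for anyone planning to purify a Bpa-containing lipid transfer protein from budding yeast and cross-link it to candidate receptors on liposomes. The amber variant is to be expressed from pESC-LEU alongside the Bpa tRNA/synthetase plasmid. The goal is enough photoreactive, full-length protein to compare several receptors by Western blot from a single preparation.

1. Cut empty pESC-LEU with HpaI and SfoI, and discard the segment between the sites. This inactivates the leucine tRNA gene near LEU2, which greatly reduces Bpa incorporation in yeast. The rule comes from practical use of the vector, without a documented head-to-head test. It applies to purified protein too, because Bpa goes in while the cells grow. Scaling up the stock vector spends more Bpa on the same poor incorporation.

2. Religate the backbone directly, since both ends are blunt.

3. Insert the amber gene with a C-terminal 3×Flag tag, so that chains ending at the amber codon are not purified. Sequence the insert and deletion junction to catch cloning errors.

4. Transform with both plasmids and select for both, because incorporation needs the engineered pair. Start at 30°C in SD with 0.5 mM Bpa, using the gene's native promoter, and harvest near an A600 of 1.0.

5. Purify in dim light to preserve the cross-linker, then compare liposome reactions with and without 365 nm exposure to identify light-dependent products.

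6. Store the deleted backbone as the lab's Bpa stock, and build every further variant in it.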